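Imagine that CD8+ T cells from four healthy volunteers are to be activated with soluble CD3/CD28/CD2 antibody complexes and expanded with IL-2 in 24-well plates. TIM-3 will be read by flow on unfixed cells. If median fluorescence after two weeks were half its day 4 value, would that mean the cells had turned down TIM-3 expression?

Immunoblot equal cell numbers from the same harvests before drawing that conclusion. The dimmer stain shows only that less TIM-3 is accessible. In such cultures it falls while 18S-normalized transcript and actin-normalized protein rise markedly, and a greater proportion of the protein is intracellular in late effectors.

Calculate band intensity per cell and per actin. A stable or higher amount per cell means total expression has not declined, whereas a lower amount supports the flow trend. An increase confined to the actin ratio reflects normalization. State the surface and total changes separately.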